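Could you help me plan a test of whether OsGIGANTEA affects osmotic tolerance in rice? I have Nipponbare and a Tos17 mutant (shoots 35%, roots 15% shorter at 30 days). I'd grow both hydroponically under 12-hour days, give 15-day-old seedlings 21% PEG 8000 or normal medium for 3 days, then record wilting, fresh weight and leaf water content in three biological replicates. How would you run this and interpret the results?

Smaller plants could look tolerant simply by using less water, so the first question is whether water runs out. At roughly 0.5–1 ml per seedling daily, twenty seedlings remove 30–60 ml in three days, only 3–6% of a litre. Sharing a topped-up tank exposes both genotypes to the same potential, roughly −0.6 MPa, so the advantage small plants enjoy in drying pots disappears. Leaves also turn over their water within hours, so day-three hydration reflects uptake against loss rather than initial reserves.

Proportions could still matter. The mutant's root-to-shoot length ratio is about 30% higher at 30 days. If that fully translated into water supply at day 15, it would ease a transpiration-driven drop of roughly 0.3 MPa by about 0.07 MPa. This could explain marginal wilting differences, but hardly a large contrast, and stomatal closure would shrink it further.

The age-matched design is therefore reasonable. Use three independent, aerated tanks per treatment, each with about ten plants per genotype, and record starting sizes. Score wilting daily and harvest at the same time of day, since GIGANTEA is a clock gene. Express fresh weight relative to each genotype's untreated control, measure relative water content on equivalent leaves, and test the genotype-by-treatment interaction. Clearly less wilting with better retained water and weight would indicate that the mutation improves osmotic tolerance, and the reverse would indicate sensitivity. Because Tos17 lines carry other insertions, confirm the link to OsGIGANTEA with a second allele or complementation.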